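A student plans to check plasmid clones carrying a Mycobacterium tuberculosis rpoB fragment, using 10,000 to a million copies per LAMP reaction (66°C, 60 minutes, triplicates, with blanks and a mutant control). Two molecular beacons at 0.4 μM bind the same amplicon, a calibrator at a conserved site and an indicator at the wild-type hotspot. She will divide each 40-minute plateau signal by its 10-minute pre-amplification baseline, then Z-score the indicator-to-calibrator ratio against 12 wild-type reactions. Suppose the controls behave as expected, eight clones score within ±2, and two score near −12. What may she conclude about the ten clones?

My first question is whether the clones could differ from the wild-type references in ways the ratio fails to cancel. Input spans a hundredfold, but in LAMP that mainly changes when amplification takes off. By the plateau, yield depends largely on the reagents, and both beacons read the same product in the same tube. Dividing each channel by its own baseline also removes most differences in beacon amount and optical gain.

That cancellation would weaken if a high-copy reaction had already started at ten minutes, or a low-copy one was still climbing at forty. However, the readings are described as baseline and plateau, and her curves will show this directly. A small timing effect might move a score by a few standard deviations, but I would not expect it to put two clones near −12 across triplicates while leaving eight in the reference range. A tube that never amplified could give a misleading ratio near one, but its flat calibrator trace would be obvious.

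I also wonder whether a mismatch could go unseen at 66°C, since discrimination depends on the beacon's melting behaviour. The mutant control shows that it works under these conditions, although it cannot guarantee equal sensitivity to every substitution, particularly at the probe's ends. Because each clone should carry a single sequence, there should be little wild-type template to mask a variant. A change under the calibrator would tend to raise the ratio, so it would not explain the low scores.

I would conclude that the eight clones are wild type across the indicator's binding site, within the assay's resolution, and that the two near −12 very likely carry a sequence change there. The scores do not identify the change, establish rifampicin resistance or verify the rest of the insert. She can sequence the two to name their mutations, along with any clone whose entire insert must be correct.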